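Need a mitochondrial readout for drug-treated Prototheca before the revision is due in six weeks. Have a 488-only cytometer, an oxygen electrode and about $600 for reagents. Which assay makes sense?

Use the oxygen electrode as your main assay. Prototheca has no photosynthesis to complicate the trace, and respiration avoids the main weakness of potential dyes, which is that a drug can change their uptake through the wall and membrane.

Start with log-phase cells at about 10 million per mL in air-saturated medium at growth temperature, adjusting the density for a linear trace over five minutes. Calibrate with air-saturated medium and dithionite, then record the following for vehicle and treated cells:

- Measure basal respiration first, with the same carbon source throughout.
- Titrate CCCP in steps from about 1 µM up to 20 µM or so to find the maximal rate, since too much inhibits.
- Add antimycin A at about 10 µM, then 1 to 2 mM SHAM to catch any alternative oxidase activity. Subtract the remaining rate.

Lower basal and maximal rates suggest impaired electron transport or substrate supply. A raised basal rate with little CCCP response suggests uncoupling, while a low basal rate that CCCP restores suggests reduced ATP synthesis or demand.

Run at least three independent cultures at two doses, and normalise to intact cells counted with propidium iodide. Include an early time point before viability drops, so reviewers can't attribute the result to cell death. Rinse the chamber with ethanol and then water between runs, because CCCP and antimycin stick.

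If the reviewers specifically asked for membrane potential, add TMRE, which excites adequately at 488 nm and reads in the PE channel. Start at 50 to 100 nM for 30 minutes, with unstained and CCCP controls for each treatment. Rhodamine 123 in the FITC channel is the fallback if TMRE loads poorly. I'd skip JC-1, whose aggregation makes loading differences harder to interpret. In P. wickerhamii its red/green ratio can even rise with CCCP, though this may depend on strain and protocol. Whichever dye you use, check that CCCP clearly lowers the readout in your cells before claiming a rise or fall in potential.

The inhibitors and one dye in small packs should fit your budget. Order now, optimise in weeks one and two, and collect data in weeks three and four, leaving two for repeats and writing.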